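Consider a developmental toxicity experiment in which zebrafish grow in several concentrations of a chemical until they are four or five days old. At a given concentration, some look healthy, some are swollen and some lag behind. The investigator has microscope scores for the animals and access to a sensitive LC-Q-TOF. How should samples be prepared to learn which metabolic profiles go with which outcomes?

The design follows from what a tube's signal represents.

1. An extract of n similarly sized larvae reports roughly their mean. If a fraction p has a metabolite at level A and the rest at level B, the level per larva is pA + (1 − p)B. A large change in a few animals then looks identical to a small change in all of them. Since deformed larvae can differ metabolically from their healthy-looking siblings, the customary pool erases the relationship being sought.

2. That loss is worthwhile only if extra tissue buys necessary coverage. On a sensitive instrument it may buy none, because one larva in 500 µL can give about as many filtered features as ten. Ion suppression and saturation are plausible but unconfirmed explanations.

3. Equal coverage is not found in every laboratory, and equal counts need not mean identical metabolites or precision. Try one, two and ten larvae per tube. Unless singles clearly lose something you need, make each replicate one animal.

4. Each profile must be traceable to an appearance. Raise embryos in individual wells, score and freeze them separately, and take 8–12 per condition, both normal and abnormal. Freeze-dry each, bead-mill in 500 µL of 80% isopropanol and centrifuge.

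5. Judging technical noise requires uniform material, so here a pool is useful. Combine spare controls and dilute to one larva equivalent. Run about five aliquots, blanks and a 50–200% dilution series per batch.

6. Trustworthy features should exceed background and track the amount injected. Require a reference median at least 2.5 times the blank median, a positive dilution slope with R² above 0.64, reference relative standard deviation below 60%, and detection in at least 80% of dilution and biological samples.

7. Batches and clutches shift baselines, so divide by the batch reference median and then the same-clutch control median.

Each point on a principal component plot now has its own phenotype, although association cannot establish which change came first.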